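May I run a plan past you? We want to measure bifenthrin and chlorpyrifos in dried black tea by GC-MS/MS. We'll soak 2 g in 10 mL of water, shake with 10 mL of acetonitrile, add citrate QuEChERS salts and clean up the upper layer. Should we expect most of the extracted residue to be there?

Any step that keeps one layer and discards another can bias a result downward, provided the analyte has some affinity for the discarded liquid. Tropane alkaloids in tea give markedly smaller signals with your sort of hydration, probably because they carry a charge at citrate pH and linger in the water.

Your compounds offer no such route. Bifenthrin and chlorpyrifos are uncharged at pH 5 and strongly hydrophobic, so expect them to pass overwhelmingly into the acetonitrile. They are the kind of residue for which the method was developed, and water helps by swelling the dry leaf so that solvent can reach them. Keep the 10 mL soak and follow your usual procedure.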